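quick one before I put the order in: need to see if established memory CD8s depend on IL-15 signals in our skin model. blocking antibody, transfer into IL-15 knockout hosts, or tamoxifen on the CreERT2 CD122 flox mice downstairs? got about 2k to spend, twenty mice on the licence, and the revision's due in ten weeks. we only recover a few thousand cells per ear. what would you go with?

I'd go with the blocking antibody. It tests established cells in place and fits ten weeks. With a few thousand cells per ear, transfer would leave too little to recover, and would test re-establishment rather than maintenance.

Start priming now, allow at least 30 days for memory, then give eight mice anti-IL-15 and eight isotype, keeping four for baseline. AIO.3 is a commonly used clone, and 200 micrograms intraperitoneally three times weekly for two weeks is a reasonable starting regimen. That needs about 10 mg of each antibody, so get a quote first. Avoid anti-CD122, which also affects IL-2 signalling and can deplete cells.

Confirm blockade by the fall in blood NK cells after a week. Count CD69+ CD103+ CD8s per ear with beads, keep each mouse as one replicate, and run spleen alongside. Add Bcl-2, which may drop even if numbers hold, and save some skin for sections because digestion misses many resident cells.

The CreERT2 mice are better if the reviewer explicitly wants a cell-intrinsic requirement, but only if the Cre is suitably restricted and the animals are ready and covered by your licence. Even then, deleting CD122 removes IL-2 responsiveness too. If you use them, stain skin CD8s for CD122 and time the readout from its loss, since incomplete deletion or lingering receptor could leave numbers normal even if the cells need IL-15.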